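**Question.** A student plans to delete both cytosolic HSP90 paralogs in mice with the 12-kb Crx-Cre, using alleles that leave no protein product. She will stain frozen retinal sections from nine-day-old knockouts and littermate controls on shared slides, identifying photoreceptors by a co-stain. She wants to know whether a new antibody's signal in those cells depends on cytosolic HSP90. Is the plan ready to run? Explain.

**Model answer.** Inner retinal HSP90 could mask the deletion on a blot, but she is examining identified cells in sections.

The design does rely on one promoter to confine a change, and when such a tool reaches additional cells, their troubles can be attributed to its intended target. This driver also acts in pigment epithelium and brain, which probably explains the retinal whorls and later stunting that accompany this deletion. A developmental study would need the 219-kb BAC-Crx-Cre, with which layering and growth survive while outer segments fail.

Her question, however, attributes no defect to any tissue. A photoreceptor lacking the antigen should lose specific staining whether it lies in a whorl or a flat layer, and whether or not its neighbours have also lost it. The plan is ready, and she should compare the sections at identical exposures.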